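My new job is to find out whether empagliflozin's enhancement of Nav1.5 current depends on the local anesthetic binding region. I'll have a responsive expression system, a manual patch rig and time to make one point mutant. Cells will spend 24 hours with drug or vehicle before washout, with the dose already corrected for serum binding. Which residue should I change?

I needn't fear that serum will soak up the dose, since the correction is built in.

My instinct is to take the region's best-known residue, but its standing comes from a different drug effect. A ranking of contacts holds for the conformation and ligand that produced it. Change either, and the leading contact may become a minor one.

For me, the instinctive choice is F1760, the key to acute block, while my effect probably involves channels in transit to the surface. F1760A is known to retain mexiletine's chronic enhancement. With empagliflozin it appears to leave a moderate increase, though that is uncertain. I could spend my only mutant on an ambiguous answer and undervalue the region.

I'll make Y1767A, which abolishes the enhancement by both drugs. I couldn't have deduced that, and the evidence is limited to one concentration of each. I'll divide every wild-type and mutant transfection between drug and vehicle, then record from −140 mV in 15 mM sodium after checking availability. The effect may be only about 40%, so pilot variance will set my sample size. I'll look for a mutant treated-to-vehicle ratio near one, with a construct-by-treatment interaction to back it.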